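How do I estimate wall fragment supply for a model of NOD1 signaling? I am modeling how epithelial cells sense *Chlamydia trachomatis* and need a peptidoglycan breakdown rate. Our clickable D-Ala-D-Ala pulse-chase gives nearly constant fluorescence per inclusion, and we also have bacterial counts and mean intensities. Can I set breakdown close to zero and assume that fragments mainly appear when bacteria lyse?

The usual approach is to correct the intensity decay for growth and treat the remainder as breakdown, but this assumes that washing ends incorporation. Free or precursor-bound probe can go on supplying the wall. With input I and turnover constant k, label obeys dL/dt = I − kL and can sit near I/k even when breakdown is fast. Your rate could be too low by an order of magnitude or more, wrongly making lysis seem the only source of fragments.

Measure it as follows before building the model.

1. Verify that the reversible MreB inhibitor MP265, at 125 µM, stops labeling when supplied together with probe. Do not substitute β-lactams, which allow incorporation, or D-cycloserine, which boosts it.
2. Divide pulsed, washed cultures among MP265, vehicle and excess native D-Ala-D-Ala. Expect little suppression from the competitor alone.
3. Collect fixed samples at 0, 5, 15, 30, 45 and 60 minutes, and every hour afterward.
4. Switch additional wells from inhibitor to probe-free medium at one hour, and fix them 30 and 60 minutes later. Reappearing label shows that active bacteria still have a supply. Stronger recovery with D-cycloserine supports this.
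5. Integrate fluorescence over each inclusion and subtract background. Fit the inhibited series to L(t) = A·exp(−kt) + C, giving a half-life of ln(2)/k.
6. Rule out lysis and cell loss with a bacterial counterstain and a viability assay. Repeat with 75 µM A22, watching for its greater toxicity.

If the blocked and ordinary chases agree, keep your original rate. Otherwise, use the blocked k multiplied by the amount of wall as a provisional breakdown flux. Vary it in a sensitivity analysis, because it was measured during synthesis arrest, which may alter degradation. Keep the fraction reaching NOD1 as a separate parameter, since fragments may be reused and recovery cannot distinguish recycled label from stored probe.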